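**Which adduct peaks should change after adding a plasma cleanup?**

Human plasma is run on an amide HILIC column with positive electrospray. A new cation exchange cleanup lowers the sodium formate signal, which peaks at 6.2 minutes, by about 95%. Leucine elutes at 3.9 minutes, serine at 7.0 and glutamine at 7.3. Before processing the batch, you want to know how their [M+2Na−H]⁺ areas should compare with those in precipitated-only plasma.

Expect larger serine and glutamine adducts, and a smaller leucine adduct. Area scales roughly as recovery × ionization efficiency × adduct fraction. Sodium's broad band suppresses polar amino acids eluting behind it, so cleanup can restore efficiency while leaving enough sodium to form adducts. Decreases are likely only for early, less polar amino acids. A larger adduct therefore does not show that cleanup failed. This explanation is unproven, so compare absolute areas in matched extracts, and infuse labelled analytes after the column to see whether suppression eases at each retention time.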